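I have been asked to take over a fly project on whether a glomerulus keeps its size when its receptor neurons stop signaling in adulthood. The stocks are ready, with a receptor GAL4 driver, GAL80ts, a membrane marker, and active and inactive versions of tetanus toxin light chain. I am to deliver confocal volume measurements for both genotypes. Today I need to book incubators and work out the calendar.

What would a smaller glomerulus tell me? After ten days at 30°C, it might only mean that the toxin had hurt the axons. My inactive control would look healthy either way. Young adults are most vulnerable, and more heat means more toxin, so I should ration the warmth.

I'll book 17°C through roughly day eight of adulthood, followed by four days at 27.5°C. That isn't guaranteed harmless for my driver. I'll inspect coded images for fragmenting axons, test that projection neurons lose their input, and keep the gentlest schedule that silences.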